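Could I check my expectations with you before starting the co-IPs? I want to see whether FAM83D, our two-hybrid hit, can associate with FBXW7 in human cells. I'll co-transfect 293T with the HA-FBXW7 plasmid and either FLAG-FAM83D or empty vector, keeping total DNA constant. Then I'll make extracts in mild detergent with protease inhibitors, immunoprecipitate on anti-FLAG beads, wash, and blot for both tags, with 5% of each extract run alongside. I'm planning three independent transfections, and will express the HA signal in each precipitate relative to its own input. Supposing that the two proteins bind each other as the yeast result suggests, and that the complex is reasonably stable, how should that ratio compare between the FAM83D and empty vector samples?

What does my HA band actually measure? It reports HA-FBXW7 left on the beads after washing, whether held by FLAG-FAM83D or stuck to the resin and antibody. If there were no association, I would expect similarly faint recovery with either plasmid. The empty vector sample measures that sticking, which would have to rival specific capture to hide the result. That is unlikely for a stable complex on washed beads.

Could a change in abundance mislead me? FBXW7 is a ubiquitin ligase subunit that is itself turned over, so co-expressing a partner might lower the level of either protein. Dividing by each sample's own input largely handles a change in FBXW7, and the FLAG blot shows whether bait was captured. One protein would have to nearly vanish to defeat the comparison, and I would see that in the inputs.

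I also wonder whether overexpression could drive binding that native FAM83D levels would not support. It could, but I am asking whether the proteins can associate, and assuming that they do bind. High expression then helps detection. It would matter for a later claim about the endogenous proteins.

So I expect the HA precipitate-to-input ratio to be clearly higher with FLAG-FAM83D in all three transfections, plausibly by severalfold or more, with empty vector near background. With a 5% input and the whole precipitate loaded, equal band intensities would mean about 5% recovery. That pattern would support association in human cell extracts, and I would go ahead as planned.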